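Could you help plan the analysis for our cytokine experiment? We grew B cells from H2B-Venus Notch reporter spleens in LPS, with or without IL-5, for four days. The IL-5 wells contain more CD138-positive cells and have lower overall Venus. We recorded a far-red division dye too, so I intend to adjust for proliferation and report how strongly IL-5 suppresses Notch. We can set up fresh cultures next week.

Match differentiation stage as well as division number. Cells with higher CD138 are more frequently Venus-low within a generation, so producing more plasmablasts could lower your adjusted signal without any direct action on Notch.

Start with the existing files. Within each dye peak, apply identical CD138 bins to both treatments and compare their Venus-low percentages. If the gap disappears within bins, cell composition could account for it.

Next week, examine the input. Approximately half of marginal zone cells are dim from the outset, with Hes1 still high, and they look especially prone to differentiate. IL-5 might favor their descendants. Sort on either side of the histogram valley and run both treatments on each fraction.

For n divisions, divide starting Venus by 2^n and compare with the observed value, subtracting background from both. Lower observations suggest extra loss, provided the prediction is above background.

Finally, measure Notch2, Hes1 and Dtx1 in matched fractions, because plasma cells also appear to shut the pathway down. These expectations come from correlations in one reporter strain, so let your controls set the magnitude.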